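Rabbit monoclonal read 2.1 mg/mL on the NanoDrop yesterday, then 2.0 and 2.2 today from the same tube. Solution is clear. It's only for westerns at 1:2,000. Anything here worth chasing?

No, there's nothing to chase. Those readings average 2.1 mg/mL and sit within about 5% of that, which is ordinary scatter for a NanoDrop and far less than you could see on a western.

Label the tube 2.1 mg/mL and carry on. At 1:2,000, that is 5 µL in 10 mL, or about 1 µg/mL.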